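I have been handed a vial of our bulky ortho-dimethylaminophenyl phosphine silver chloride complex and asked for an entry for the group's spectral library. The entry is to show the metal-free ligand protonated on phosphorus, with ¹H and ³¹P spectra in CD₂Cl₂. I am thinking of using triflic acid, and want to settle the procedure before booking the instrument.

The acid determines where this complex takes its proton. Triflic acid protonates phosphorus and displaces silver, whereas HCl at −70 °C protonates nitrogen and keeps the metal on. If I needed the intact ammonium complex, I would use HCl and stay at −50 °C or lower.

But the library wants the metal-free phosphonium, so losing silver is the job. I should see a singlet in the proton-decoupled ³¹P spectrum and a P–H proton doublet of about 500 Hz. I will use triflic acid, let any solid settle, and record both spectra.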